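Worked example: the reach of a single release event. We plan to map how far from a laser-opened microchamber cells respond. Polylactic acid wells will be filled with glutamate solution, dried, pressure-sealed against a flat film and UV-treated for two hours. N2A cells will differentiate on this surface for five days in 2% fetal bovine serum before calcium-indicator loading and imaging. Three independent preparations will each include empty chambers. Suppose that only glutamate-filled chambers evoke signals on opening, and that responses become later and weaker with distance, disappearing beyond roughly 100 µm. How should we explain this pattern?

A small, finite dose released at a surface spreads into a hemisphere. Glutamate diffuses at roughly 700 µm²/s, and its concentration at distance r peaks after about r²/6D. This gives roughly 0.1 seconds at 20 µm, 0.6 seconds at 50 µm and 2.4 seconds at 100 µm. Dissolution and cellular signalling add to these delays.

The load is unspecified, but an illustrative 10 pg is about 70 fmol. The peak concentration above an impermeable surface is approximately 0.15 times the amount divided by r³. That gives roughly 1 mM at 20 µm, 80 µM at 50 µm, 10 µM at 100 µm and 1 µM at 200 µm. These values cross the usual activation range of glutamate receptors near the observed boundary.

One concern is that the cargo might leak during five days in medium. However, filled chambers evoke responses and empty ones do not, so an effective dose evidently survives. Even a 50% loss would shorten the reach by only about 20%, because reach scales with the cube root of dose. Laser heating or mechanical disturbance cannot readily explain the pattern either, since empty chambers receive the same opening pulse.

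Another possibility is that nearby cells relay the signal through ATP or gap junctions. This could contribute, but diffusion alone supplies the required range, and a strongly regenerative wave would tend to maintain its amplitude. A relay would need considering only if delays greatly exceeded the estimates or responses followed cell contacts.

The pattern is best explained by diffusion and dilution of the released glutamate. More distant cells receive a later, smaller pulse, and beyond roughly 100 µm it falls below the level that produces a detectable calcium response. That distance is the effective reach for this load, these cells and this indicator, and an eightfold larger load should roughly double it.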